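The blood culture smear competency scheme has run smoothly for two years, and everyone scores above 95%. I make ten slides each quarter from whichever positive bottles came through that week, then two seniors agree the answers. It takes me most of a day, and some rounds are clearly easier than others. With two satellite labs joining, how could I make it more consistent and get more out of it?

Replace the quarterly preparation with a slide bank built to a fixed blueprint.

1. Make 20 to 30 smears from each useful bottle, fix in methanol and store them dry and unstained. Check one before each round.
2. Have your seniors validate each batch once, against culture, and grade its difficulty.
3. Use the same mix every round, such as five routine, two difficult, one yeast, one mixed and one negative.
4. Send all sites matching coded sets to stain locally, which tests staining too, and get the slides back for review.
5. Track errors by organism and site, weighting missed organisms and wrong Gram reactions most heavily.

Make the first shared round an unscored baseline, and warn everyone that harder slides may lower scores. Seeded bottles can fill gaps in the bank.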